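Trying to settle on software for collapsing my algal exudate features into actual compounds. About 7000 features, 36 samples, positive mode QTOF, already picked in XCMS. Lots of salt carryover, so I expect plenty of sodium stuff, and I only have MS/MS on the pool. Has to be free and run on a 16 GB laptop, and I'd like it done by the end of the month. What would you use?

Use CAMERA. It's free, takes your XCMS results, needs no MS/MS and will handle 7000 features on that laptop, so a week should cover it.

- Check that adducts visible in the raw spectra of a few known compounds reached your table, since CAMERA needs two related ions to infer a mass. If they're missing, try repicking with prefilter = c(0, 0). The centWave default can drop weak adducts on TripleTOF data, though other QTOFs may be fine.
- Convert to an xcmsSet if needed, then run xsAnnotate, groupFWHM, findIsotopes, groupCorr and findAdducts. Start at 10 ppm with a correlation threshold of 0.75, lowering it or skipping groupCorr if known pairs separate.
- Supply a short custom rule table covering [M+H]+, [M+Na]+, [M+K]+, [M+NH4]+, [M+2Na-H]+, [2M+H]+, [2M+Na]+ and water loss, because the large default set invites chance matches.
- Group mainly on retention time and loosely on peak shape, since varying salt can weaken the correlation between sodium and protonated ions across samples.
- Flag salt clusters by their repeating spacings of 67.987 (sodium formate) or 57.959 (sodium chloride), and remove them along with features under three times your medium blank, if you have one.

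Check about 20 groups by eye, including some known compounds. A CAMERA group can hold several coeluting compounds, so collapse by neutral mass within each group and keep lone ions as tentative [M+H]+ or [M+Na]+. Then attach the pool MS/MS by precursor mass and retention time, favoring protonated ions because sodium adducts often fragment poorly.

If in-source fragments remain a problem, try RAMClustR, which clusters without adduct rules. MZmine's ion identity networking is better if you want GNPS networks, but it usually means repicking your peaks.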